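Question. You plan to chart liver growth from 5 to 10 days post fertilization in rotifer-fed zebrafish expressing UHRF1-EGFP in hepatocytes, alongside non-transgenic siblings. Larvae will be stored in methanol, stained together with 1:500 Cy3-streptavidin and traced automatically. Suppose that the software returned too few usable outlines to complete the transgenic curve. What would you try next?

Model answer. The outline depends on the physiology of the tissue being perturbed. Damaged cells can lose an identifying signal and so escape measurement. In fly larvae, for instance, cells far into death show little of a stress reporter, probably because dying depletes it.

Here the signal is endogenous biotin. UHRF1 livers lose streptavidin staining by day 7, whereas sibling livers don't. Tracing by hand would still understate growth, and dropping failures could remove the entire group.

I would therefore change labels. After confirming that EGFP survives methanol, using anti-GFP if necessary, I would trace day 5 transgenic lobes in both channels. Provided the areas agree, I would build the transgenic curve from EGFP and the sibling curve from Cy3, verifying some older livers anatomically.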